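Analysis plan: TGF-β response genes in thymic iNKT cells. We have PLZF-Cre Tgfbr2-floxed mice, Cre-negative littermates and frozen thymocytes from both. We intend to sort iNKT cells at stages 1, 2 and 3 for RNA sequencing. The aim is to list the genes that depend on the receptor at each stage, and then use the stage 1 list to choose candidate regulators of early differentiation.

Cells from a conditional knockout can keep the targeted protein well after Cre appears. PLZF-Cre may excise late and incompletely, so a simple genotype comparison at stage 1 could compare two receptor-bearing populations and miss real targets. We will therefore establish when the receptor disappears before sequencing.

1. We will quantify excision by genomic qPCR in sorted cells from stages 0 to 3.
2. We will stain the receptor and calculate the fraction remaining as (mutant − background) / (stage-matched control − background). Without an allele reporter, this averages deleted cells and escapees, so we will also genotype sorted bright and dim cells.
3. We will test for remaining signalling by measuring SMAD2/3 phosphorylation after TGF-β stimulation.

Only stages in which most cells have lost the receptor will support calling a gene receptor-independent. If stage 1 retains it, candidate selection will move to an earlier driver such as CD4-Cre, with its own validation and checks for inflammation. The precedent for late loss comes from Il2rb, and Tgfbr2 may behave differently, so these measurements will decide.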